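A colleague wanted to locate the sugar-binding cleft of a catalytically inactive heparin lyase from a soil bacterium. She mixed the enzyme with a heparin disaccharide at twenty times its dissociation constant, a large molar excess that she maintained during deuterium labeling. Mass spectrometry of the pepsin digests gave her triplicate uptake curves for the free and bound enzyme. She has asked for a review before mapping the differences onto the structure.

Her design is sound. Ligand excess can mislead when full-length heparin gathers several proteins on each chain, spreading protection and degrading coverage. That situation calls for a titration beginning around five proteins per chain. Her disaccharide is too small to gather enzymes this way, and making it limiting would only leave most clefts empty.

She should subtract bound from free uptake at each time point and map the differences that exceed replicate error. Reports on heparin dosing disagree, so she should also confirm that her bound samples retain their peptides and clean envelopes.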